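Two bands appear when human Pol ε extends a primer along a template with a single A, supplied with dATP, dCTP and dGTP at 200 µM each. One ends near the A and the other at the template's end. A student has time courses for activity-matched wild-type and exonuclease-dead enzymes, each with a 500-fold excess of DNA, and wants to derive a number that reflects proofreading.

With DNA in excess, each extended primer represents roughly one enzyme encounter. If N encounters pass the site with probability p, full-length product is F = Np and stalled product is S = N(1 − p). Percent bypass is therefore 100F/(F + S).

Proofreading lowers p by removing misinsertions. That expectation fails at C without dGTP, where wild type mainly inserts A and keeps pace with exonuclease-dead enzyme. Here the template base is A, so compare the percentages as usual. Reports vary, so check that they are stable over time and lower for wild type.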